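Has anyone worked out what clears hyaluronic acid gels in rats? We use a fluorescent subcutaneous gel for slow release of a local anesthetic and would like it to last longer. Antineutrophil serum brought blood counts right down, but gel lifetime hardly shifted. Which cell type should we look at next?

Stay with neutrophils for now, because a handful reaching the gel may oxidize it at nearly full speed. Test function by comparing animals lacking the phagocyte oxidative burst with matched controls, using gp91phox-deficient mice if suitable rats are unavailable. Then use irradiation and stem cell transplantation, counting gel neutrophils during any plateau and when fading begins. If gels persist without the burst and start fading as neutrophils return, that supports a key role, without excluding macrophages. The evidence is limited and comes from mice, so confirm the timing in your rats.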